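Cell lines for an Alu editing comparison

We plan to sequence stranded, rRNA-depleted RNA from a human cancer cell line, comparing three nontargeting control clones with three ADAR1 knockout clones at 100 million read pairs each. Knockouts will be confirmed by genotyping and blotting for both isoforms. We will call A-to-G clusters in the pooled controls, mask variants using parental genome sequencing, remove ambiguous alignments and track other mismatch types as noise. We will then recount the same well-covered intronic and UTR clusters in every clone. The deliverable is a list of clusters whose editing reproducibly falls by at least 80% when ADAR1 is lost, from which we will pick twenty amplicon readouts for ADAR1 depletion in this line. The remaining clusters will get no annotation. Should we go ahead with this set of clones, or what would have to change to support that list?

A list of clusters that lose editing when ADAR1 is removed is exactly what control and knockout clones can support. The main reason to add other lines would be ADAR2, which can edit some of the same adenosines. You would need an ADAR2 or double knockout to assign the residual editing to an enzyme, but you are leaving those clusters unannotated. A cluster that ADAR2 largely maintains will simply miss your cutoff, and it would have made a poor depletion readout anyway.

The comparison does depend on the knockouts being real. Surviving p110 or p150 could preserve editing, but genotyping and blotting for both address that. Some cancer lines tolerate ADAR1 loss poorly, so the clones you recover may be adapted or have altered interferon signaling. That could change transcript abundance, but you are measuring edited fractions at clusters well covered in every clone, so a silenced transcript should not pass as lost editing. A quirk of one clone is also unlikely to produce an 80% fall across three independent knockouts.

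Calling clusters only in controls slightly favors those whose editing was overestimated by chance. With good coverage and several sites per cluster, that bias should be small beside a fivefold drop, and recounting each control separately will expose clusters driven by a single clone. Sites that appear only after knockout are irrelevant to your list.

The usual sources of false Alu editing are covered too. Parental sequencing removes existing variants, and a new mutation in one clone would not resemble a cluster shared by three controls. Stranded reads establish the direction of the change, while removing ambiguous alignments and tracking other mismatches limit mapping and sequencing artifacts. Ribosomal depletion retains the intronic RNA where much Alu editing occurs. How much of that intronic editing will actually disappear? ADAR2 is nuclear and has access to the same unspliced RNA, so it could sustain a substantial share. Evidence on its contribution is mixed, and the answer may depend on the cell line. Check the residual separately for introns and UTRs when you recount, since your qualifying clusters may be spread unevenly between them.

A large residual would be a real problem if you were treating the knockouts as free of editing and calling every surviving cluster an artifact. But you are leaving those clusters unannotated. Each entry on your list rests on its own reproducible fall after ADAR1 loss, so editing by ADAR2 can shorten the list without making any entry wrong. You also need only twenty readouts from the many clusters that this depth should cover.

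Go ahead with these six clones as planned. I am confident that the comparison supports the list you describe for this line.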